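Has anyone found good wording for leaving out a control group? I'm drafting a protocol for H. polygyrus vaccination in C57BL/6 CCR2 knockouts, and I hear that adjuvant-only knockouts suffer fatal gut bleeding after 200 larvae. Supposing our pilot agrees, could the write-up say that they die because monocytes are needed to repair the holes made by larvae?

That goes too far. You can state firmly that this challenge is lethal because the unvaccinated mice lack CCR2, which normal monocyte recruitment requires. They die or need culling with intestinal bleeding on days 7–9, while knockouts given secreted antigens in alum survive and clear luminal worms. Failed repair is one possible explanation, and uncontrolled inflammation is another.

The losses alone justify your design. If your pilot loses only that group, say so, compare vaccinated knockouts with vaccinated wild types, retain wild-type adjuvant controls, and present survival next to the worm counts.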